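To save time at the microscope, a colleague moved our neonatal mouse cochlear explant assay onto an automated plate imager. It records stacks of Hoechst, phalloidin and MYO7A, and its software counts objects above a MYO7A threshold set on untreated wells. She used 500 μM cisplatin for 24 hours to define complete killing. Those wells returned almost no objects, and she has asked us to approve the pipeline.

The wells meant to define complete killing received an exposure that can leave hair cells intact while almost erasing their MYO7A signal, probably by stalling protein synthesis. The software would discard those cells as background. Before approval, change the rule so that it counts phalloidin-labeled bundles or cuticular plates with unfragmented nuclei beneath them, whatever their MYO7A brightness, and verify some wells by eye. Also fix a duplicate plate 24 hours after removing the drug. Expect the old count to rebound almost to control values while the structural count barely moves.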